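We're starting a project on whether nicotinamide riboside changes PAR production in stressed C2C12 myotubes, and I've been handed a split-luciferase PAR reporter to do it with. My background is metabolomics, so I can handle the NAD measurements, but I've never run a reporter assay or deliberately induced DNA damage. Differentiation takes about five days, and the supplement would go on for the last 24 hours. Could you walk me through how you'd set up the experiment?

I'd compare NR against vehicle, with and without hydrogen peroxide, which breaks DNA and triggers PAR within minutes. Keep the dose low, since peroxide above roughly 50 µM can suppress the light and make a working reporter look dead.

- Make stable reporter myoblasts, since myotubes transfect poorly, plus a matched nonbinding control line (R163A for an RNF146 WWE sensor). Differentiate them in 2% horse serum in coated, white, clear-bottom 96-well plates.
- The limit may differ in myotubes, so pilot twofold steps from about 3 to 200 µM fresh peroxide in HEPES-buffered medium without pyruvate, which destroys peroxide. Choose a half-maximal dose on the rising side so NR has room to act.
- Add 0.5 mM fresh NR on day four, and wash it out on day five.
- Equilibrate with 150 µg/mL D-luciferin (assuming firefly) for 20 minutes at 37°C. Read a baseline, add peroxide, then read every two minutes for an hour.
- Include wells pretreated for an hour with 1 µM olaparib, which should abolish the rise.

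Run four to six wells per condition across three independent differentiations, comparing baselines and the area under each baseline-normalized curve. Extract sister plates for NAD before stress and about 30 minutes after.

Another trap is that firefly luciferase needs ATP, so NR could increase light simply by preserving it, which would also show in the nonbinding line. Add ATP to your metabolite panel and confirm the key result by PAR blot, with PARP and PARG inhibitors in the lysis buffer. Blots are less sensitive, so you may need PARG inhibitor pretreatment too. That blot is also your fallback if the reporter fades during differentiation.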